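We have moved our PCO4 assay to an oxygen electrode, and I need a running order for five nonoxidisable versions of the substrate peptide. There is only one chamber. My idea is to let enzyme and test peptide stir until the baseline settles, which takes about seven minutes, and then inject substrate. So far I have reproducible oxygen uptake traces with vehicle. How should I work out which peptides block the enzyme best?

Settle the baseline with substrate and test peptide in the chamber, then start by injecting enzyme. PCO4 will then meet both peptides at once.

Your proposed settling period amounts to a preincubation. Unreactive mimics given that head start can make PCO4 several times faster, so even a blocker may increase oxygen uptake. This is a property of the enzyme, whatever the detector, and a vehicle trace cannot cancel it because no mimic was present.

Run your original sequence as a separate condition. For each sequence, record replicate vehicle and unrelated-peptide traces, matching temperature, starting oxygen and the time since enzyme dilution. Subtract background oxygen consumption from the early linear slope, then divide by the corresponding vehicle rate.

Select blockers from the enzyme-started runs, requiring a ratio below one by more than control variation, and titrate them the same way. A larger ratio in your original sequence suggests priming, while a smaller one suggests slow inhibition. Before claiming activation, compare absolute rates with freshly diluted enzyme, because a peptide might merely preserve activity during stirring.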